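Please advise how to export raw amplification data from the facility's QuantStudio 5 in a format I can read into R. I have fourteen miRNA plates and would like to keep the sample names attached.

Open each run's .eds file in QuantStudio Design and Analysis software and use the Export tab. It's free from Thermo Fisher, so you can copy the files and work at your desk. Check that sample and target names are assigned, click Analyze, and export Sample Setup, Amplification Data and Results as one Excel workbook per plate. Labels vary a little by version.

Amplification Data holds Rn and ΔRn for every well and cycle. Use Rn for fitting your own baselines or efficiencies, as ΔRn is already baseline-subtracted. Add Multicomponent Data if you want dye signals before ROX normalization.

In R, use readxl::read_excel(). Run information sits above the data, so find the row whose first cell is "Well" and skip everything before it. The amplification sheet may lack sample names, so take them from Results and attach them with dplyr::left_join() by well and target. Loop over list.files(), adding the filename as a plate column, and combine with bind_rows(). Join within each plate, since well numbers repeat.

Set na = c("", "Undetermined") on import to keep Ct numeric. If you'll compare Cts across plates, apply the same threshold for each assay before exporting. Try one plate from start to finish before doing the other thirteen.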